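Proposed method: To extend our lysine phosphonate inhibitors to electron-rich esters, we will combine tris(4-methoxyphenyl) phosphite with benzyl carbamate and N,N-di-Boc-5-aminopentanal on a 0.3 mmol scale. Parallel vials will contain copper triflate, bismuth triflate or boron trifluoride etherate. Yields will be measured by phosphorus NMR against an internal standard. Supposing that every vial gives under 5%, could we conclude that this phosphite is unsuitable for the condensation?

Reviewer's comments: All the vials share a substrate that can close on itself unless its acid-labile protection holds, and all contain an acid. If a common ingredient fails under every condition, a screen returns uniform negatives regardless of the component being judged.

Here that ingredient is the aldehyde. It gives 5% or less even with established partners, possibly because Lewis acids remove one Boc and the mono-Boc compound cyclises. Poor yields would therefore say little about your phosphite, and you might discard a useful ester series. Double Boc protection should give way to an azide before you judge it.

1. Substitute 5-azidopentanal, free of inorganic azide. It is potentially explosive, so use small amounts behind a shield and never distil it.
2. Include triphenyl phosphite with copper(II) triflate in dichloromethane, for 16 hours at room temperature, as a positive control. About 60–70% is the guide, from few examples.
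3. Vary solvent as well as catalyst for the methoxy phosphite, whose needs are unknown. Include the control conditions and boron trifluoride etherate in acetonitrile.
4. Count failure against the phosphite only if the control works, and only for the conditions tried.
5. Reduce any product with polymer-supported triphenylphosphine in THF, with water, for about 72 hours, and verify that both esters survive.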